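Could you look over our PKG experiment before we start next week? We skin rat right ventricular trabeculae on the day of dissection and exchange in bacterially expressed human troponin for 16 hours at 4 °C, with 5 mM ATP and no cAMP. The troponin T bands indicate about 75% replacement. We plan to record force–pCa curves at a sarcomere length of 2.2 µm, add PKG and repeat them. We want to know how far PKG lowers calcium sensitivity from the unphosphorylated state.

Add a lambda phosphatase treatment between the exchange and your first curve. You might expect only a quarter of the original troponin I phosphate to remain, but you could have close to 1 mol/mol, enough to mask PKG's effect. The likely, though unproven, cause is retained kinases acting on the human protein, even cold and without cAMP. Treating before exchange would let them undo your work.

1. Mount the exchanged trabecula and wash three times in rigor buffer (in mM: 25 imidazole, 153 potassium propionate, 1.5 MgCl₂, 10 EGTA, 1 DTT).
2. Wash three more times, omitting EGTA and adding 1 mM MnCl₂.
3. Add phosphatase at 3,000 units/mL in that solution and leave for one hour at room temperature.
4. Give three ten-minute washes in relaxing solution, set 2.2 µm and measure promptly.

Confirm by Phos-tag blotting that you are below 0.1 mol/mol, and include a time-matched control without PKG. Compare each muscle with its own treated baseline. Myosin-binding protein C, troponin T and regulatory light chain also lose phosphate, so the response may extend beyond troponin I.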